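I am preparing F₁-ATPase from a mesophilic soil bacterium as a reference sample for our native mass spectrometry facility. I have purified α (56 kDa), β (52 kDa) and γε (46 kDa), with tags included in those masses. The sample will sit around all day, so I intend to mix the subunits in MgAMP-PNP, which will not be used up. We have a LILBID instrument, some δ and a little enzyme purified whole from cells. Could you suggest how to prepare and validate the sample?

Your spectra will arise from αβ pairs joining γε, with each stage that survives desorption giving its own peaks. Nucleotide binding can drive this without hydrolysis, but the third pair appears particularly sensitive to which nucleotide is bound. AMP-PNP can leave you with nothing beyond α₂β₂γε where ADP or ATPγS gives a full ring. Choose the nucleotide by experiment before committing your stock.

1. Set up five parallel mixtures with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. This comparison matters most. Use α, β and γε at 3:3:1, with 2 mM nucleotide and 2 mM MgCl₂, for one hour at 4 °C.

2. Calculate M(n) = M(γε) + n[M(α) + M(β)]. Your proteins give 154, 262 and 370 kDa for one, two and three pairs. Mark M/z for charges one to five, along with versions lacking ε, which comes off readily.

3. Measure with gentle desorption in ammonium acetate that still contains nucleotide and magnesium. Diluting them gives sharper peaks at the cost of dissociating your complexes.

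4. Identify the largest species in each mixture. A missing 370 kDa complex means something only if the ATP sample shows it at identical settings. Dimers are no evidence of a finished ring.

5. Check absences by size-exclusion chromatography, because weakened dimers can survive a column yet barely register in spectra. Add δ to an aliquot too, as it appears to bind only complete rings.

6. Compare ATPase activity with your cell-derived enzyme. Reconstituted material can be a hundredfold less active or worse despite the right mass, although incomplete assembly blurs that ratio.

The AMP-PNP evidence rests on one enzyme at one concentration and cannot separate failed closure from a fragile ring. Other laboratories' results are mixed, so let your five mixtures decide. For a reference without ATP, ADP and ATPγS are your first candidates.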